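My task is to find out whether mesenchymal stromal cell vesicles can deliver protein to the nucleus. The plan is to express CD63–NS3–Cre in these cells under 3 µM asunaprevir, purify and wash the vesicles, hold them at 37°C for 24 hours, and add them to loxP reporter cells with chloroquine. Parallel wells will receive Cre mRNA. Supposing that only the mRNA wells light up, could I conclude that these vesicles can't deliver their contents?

A dead reporter is the obvious worry, but glowing mRNA wells would rule that out. What I haven't verified is a step that gets switched off in the cells and is trusted to switch on again in a tube. Removing an inhibitor doesn't guarantee that a reaction resumes in purified material. If it stays off, everything downstream fails too, and the last step takes the blame.

My deferred step is cutting Cre from CD63. In vesicles from 293 cells, cargo loaded under asunaprevir stays almost entirely attached, and warming for up to 72 hours releases no more. The cause is unknown, so I can only suspect the same of stromal vesicles. But anchored Cre may never reach a nucleus, and I could reject a useful carrier without having given it soluble cargo to carry.

I'll therefore make a batch without asunaprevir, since in 293 cells uninhibited cleavage appears slow enough for both sorting and release. I'll harvest it at 48 hours and isolate at 4°C, alongside a small inhibited batch. Blotting aliquots after 0, 24 and 72 hours at 37°C should show whether cleavage stalls here too. I'll compare free Cre per particle, and take a batch to the reporter cells only when it has a free band that resists proteinase K until detergent is added.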